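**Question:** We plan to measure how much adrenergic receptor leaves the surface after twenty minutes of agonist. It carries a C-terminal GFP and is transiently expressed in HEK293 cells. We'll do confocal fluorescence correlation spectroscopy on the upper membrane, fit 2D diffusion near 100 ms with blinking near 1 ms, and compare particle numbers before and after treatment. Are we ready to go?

**Best answer:** You are assigning everything in a detection volume to one thin slice of it. Anything labelled that lies close enough then gets added to that slice. Cardiac imagers meet this when the mouse's thin right ventricle seems to activate late, probably because fluorescence from the septum shines through it.

Your slice is 10 nm of membrane in a focus about 2 µm deep. Beneath it is tagged receptor on intracellular membranes, whose diffusion appears near 1 ms and can supply a fifth to a third of the diffusion amplitude. No cleaved GFP is required. Your fit would count it as blinking surface receptor. If internalized receptor stays in the focus, I'd suspect that you would also underestimate the loss.

Before the main run, switch to slow 2D plus fast 3D diffusion, all multiplied by a photophysics term. Start that term at 5–10 µs, and fix the focal shape by calibration. On a few treated and untreated cells, double the pinhole diameter. The fast time should grow if it is diffusion, and hardly move if it is blinking. If it grows, base your surface comparison on the slow component, remembering that amplitude shares equal molecular shares only when both species are equally bright.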